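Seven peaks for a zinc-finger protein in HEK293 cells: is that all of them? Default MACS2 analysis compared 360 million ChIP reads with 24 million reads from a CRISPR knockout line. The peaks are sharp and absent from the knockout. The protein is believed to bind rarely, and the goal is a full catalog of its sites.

You may be seeing only about half, because MACS2's depth correction does not reproduce what fewer reads would give. Randomly sample 8% of the ChIP five times, duplicates included, and call each against the knockout with default settings. The evidence for this loss is narrow, so check whether the samples actually beat seven peaks. If so, prefer them.

Then probe for further sites using `-p 0.001 --scale-to large --nomodel --extsize L` on each sample, with L as fragment length. Retain candidates consistently passing pairwise irreproducible discovery rate analysis at 0.01. Matching strict and filtered lists suggest the threshold hides little.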